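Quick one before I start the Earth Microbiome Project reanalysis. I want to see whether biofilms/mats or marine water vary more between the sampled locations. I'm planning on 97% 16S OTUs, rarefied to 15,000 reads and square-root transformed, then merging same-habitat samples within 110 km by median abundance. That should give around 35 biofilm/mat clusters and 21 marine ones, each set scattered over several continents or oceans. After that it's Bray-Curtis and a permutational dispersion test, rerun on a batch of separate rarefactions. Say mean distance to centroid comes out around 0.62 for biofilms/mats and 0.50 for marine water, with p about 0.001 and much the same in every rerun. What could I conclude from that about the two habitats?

Let's imagine this ranking proved wrong despite all the reruns agreeing. Rerarefying only redraws reads, so we should look at how the clusters were assembled.

We have 35 clusters against 21, and a centroid fitted to fewer points sits closer to them. That shrinkage is roughly the square root of (n−1)/n, giving 0.986 and 0.976. A 1% difference cannot explain a 24% gap. Beyond that, adding clusters sharpens a mean distance without systematically raising it.

Next, we could be measuring how the contributing studies chose their sites. If all the marine clusters came from one narrow setting, or a few odd mats carried the average, we would overgeneralise. But our distances imply typical pairwise dissimilarities of roughly 0.9 and 0.7. A few outliers could hardly produce that with Bray-Curtis capped at one, and both sets are widely scattered. Colouring the distances by study would show any exception.

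So we can conclude that biofilm/mat communities vary more in OTU composition between these sampled locations than marine water communities do. That fits a category spanning many substrates and chemistries, compared with water connected by currents, although the test doesn't separate environmental selection from limited dispersal.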